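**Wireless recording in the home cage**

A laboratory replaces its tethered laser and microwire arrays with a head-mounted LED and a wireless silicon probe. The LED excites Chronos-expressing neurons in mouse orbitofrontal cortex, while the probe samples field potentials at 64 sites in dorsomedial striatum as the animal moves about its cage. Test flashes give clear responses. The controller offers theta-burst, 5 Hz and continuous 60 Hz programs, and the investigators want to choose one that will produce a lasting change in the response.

Slice experience suggests theta-burst for strengthening and slow trains for weakening. Those rules hold in only some awake preparations, and new hardware gives no reason to trust them more. In the orbitofrontal projection, both theta-burst and 5 Hz are likely to leave responses close to those of controls. The best candidate is 60 Hz for five minutes, which should cause strong depression. Its 18,000 pulses far outnumber theta-burst's 400, so the effect cannot be credited to frequency alone.

Support for these expectations is narrow, and findings differ among laboratories. Each program must therefore be tried on the device itself.

First confirm that the LED drives spiking throughout a train. Give each program to a separate group, and give another group only test flashes on the same schedule. Collect half an hour of responses before induction and half an hour after it. For each minute, compute 100 × peak-to-peak amplitude / mean baseline amplitude. Plasticity is a group's change minus the control change.

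Average the responsive sites into one value per mouse before calculating confidence intervals. Neighboring sites are correlated, and counting them separately can make an ineffective program appear to work.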